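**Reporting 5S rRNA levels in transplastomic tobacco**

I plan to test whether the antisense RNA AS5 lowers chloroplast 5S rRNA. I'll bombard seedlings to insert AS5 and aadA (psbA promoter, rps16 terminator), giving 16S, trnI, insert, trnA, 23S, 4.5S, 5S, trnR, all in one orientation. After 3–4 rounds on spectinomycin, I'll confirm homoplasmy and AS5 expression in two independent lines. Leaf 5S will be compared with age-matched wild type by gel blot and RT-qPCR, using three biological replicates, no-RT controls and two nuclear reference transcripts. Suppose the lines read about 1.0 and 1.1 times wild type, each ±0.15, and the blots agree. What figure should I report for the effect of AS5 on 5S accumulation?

I'll picture what a 5S molecule goes through in these plastids. In wild type, it is made near the end of a long transcript from the rRNA operon promoter, trimmed, and either packed into a ribosome or degraded. In the transformants, a strong psbA promoter also sits upstream, pointing towards it. Plastid terminators such as the rps16 element mainly shape and stabilise RNA ends and stop polymerase poorly, so I expect read-through into trnA, 23S, 4.5S and 5S. The insert could also alter processing of the precursor.

My 5S therefore meets AS5 in a plastid whose 5S supply has probably changed too. Could that matter enough? If the cassette alone raised 5S to, say, 1.5 times wild type, my readings would mean that AS5 removed about 30%. If it doubled 5S, AS5 would have removed about half. Those numbers are only illustrations. Turnover of unassembled 5S might absorb the extra supply, leaving a true effect near zero, but that same buffering could also hide faster degradation caused by AS5. With a strong promoter inside the operon, I can't assume the cassette is neutral.

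My checks don't separate these possibilities. Both lines carry the same arrangement, both assays measure the same net pool, and homoplasmy and nuclear references say nothing about read-through.

So I can't report a figure for the effect of AS5 itself, and I wouldn't call it zero. I can report that the AS5–aadA lines contain 1.0 and 1.1 times wild-type 5S, each ±0.15. To isolate AS5, I need homoplasmic control lines with the same cassette at the same site and orientation, lacking AS5 or carrying a neutral sequence, grown identically. The figure to report is then 5S in the AS5 lines divided by 5S in those controls. Probing 23S, 4.5S and the 5S precursors would help show whether extra transcription is masking a loss.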